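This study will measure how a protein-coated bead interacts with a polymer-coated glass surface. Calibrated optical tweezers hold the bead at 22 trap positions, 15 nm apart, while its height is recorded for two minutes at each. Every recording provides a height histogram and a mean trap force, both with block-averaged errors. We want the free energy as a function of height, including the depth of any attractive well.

A hasty Gaussian process fit, with noise fixed at the block errors, could show ripples that pass for wells. Those errors omit kernel mismatch and binning error, so the learned length scale can shrink to reproduce both.

We will therefore estimate the noise with the kernel. After removing the trap potential, we will model histogram free energies and slopes with C = K + blockdiag(σf²I, σd²I), where K is the joint squared-exponential covariance. One unknown σf will cover all values, and one unknown σd will cover all slopes.

Both noises, the length scale and the amplitude will receive broad log-normal priors that permit noise well above sampling error. We will marginalize each recording's offset, sample all four parameters using the leave-one-out score plus log priors, and average the profiles, including their spread in the uncertainty.

Support for this approach is limited and comes from simulation. We will therefore compare with weighted histograms at well-sampled heights, flag length scales far below 15 nm, and confirm that discarding data widens the uncertainty.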